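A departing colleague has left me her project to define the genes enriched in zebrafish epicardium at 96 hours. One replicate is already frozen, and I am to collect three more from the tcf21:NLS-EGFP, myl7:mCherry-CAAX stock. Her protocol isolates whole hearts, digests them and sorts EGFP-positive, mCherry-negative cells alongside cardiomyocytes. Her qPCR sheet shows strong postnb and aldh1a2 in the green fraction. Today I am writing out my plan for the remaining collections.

Those markers tell me she collected epicardium, but they cannot tell me from where. Requiring no mCherry removes a weakly red subset of ventricular epicardial cells, so her tube probably holds too large a share of outflow tract. That composition is an inference, and I should measure what I can.

My first job is therefore microscopy of intact 96-hour hearts. With detection set for dim mCherry, I will classify green cells in single optical sections by color and region. Calling the ventricular count V, the outflow tract count O and the red fraction of ventricular cells f, her gate shifts the outflow tract share from O/(O+V) to O/[O+(1−f)V], given equal recovery. If f were one half, a quarter would become 40%.

Provided imaging confirms double-positive epicardium, I will collect those live singlets in a second tube, using single-color and nonfluorescent controls, and check that sarcomeric RNA is low against cardiomyocytes. My green-only tubes will remain comparable with hers, while claims about the whole epicardium will have to rest on both fractions.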